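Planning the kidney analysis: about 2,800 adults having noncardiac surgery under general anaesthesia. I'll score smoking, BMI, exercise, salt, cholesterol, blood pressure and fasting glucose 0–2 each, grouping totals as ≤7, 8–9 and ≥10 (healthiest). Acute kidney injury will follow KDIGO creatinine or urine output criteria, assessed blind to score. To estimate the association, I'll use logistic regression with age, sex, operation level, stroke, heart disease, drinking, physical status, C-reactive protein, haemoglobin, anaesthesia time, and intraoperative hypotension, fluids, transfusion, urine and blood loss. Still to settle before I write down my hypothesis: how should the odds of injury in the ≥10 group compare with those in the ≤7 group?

Your outcome responds to creatinine concentration and urine flow per kilogram, so consider what you would see if cardiovascular health had no bearing on kidney damage. At 0.5 mL/kg/h, a 100 kg patient passing 40 mL/h for six hours qualifies as injured, while a 60 kg patient does not. Because BMI is in your score, this could favour the healthiest group. However, BMI is only one of seven components, and weight-dependent, urine-only diagnoses would have to supply most of the excess cases to explain the association. Some exaggeration is more likely.

Background differences could also survive adjustment, particularly baseline kidney function, which your model omits. Low scorers will probably have less renal reserve, but that is partly how hypertension and diabetes raise risk. Reversing the association would require the healthiest patients to have substantially greater hidden risk, which is unlikely after accounting for age, physical status and operation level. Your intraoperative covariates may instead weaken it, since hypotension can be a mediator and urine output overlaps with the outcome.

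I would hypothesise lower odds of injury in the ≥10 group than in the ≤7 group, with the 8–9 group between them. Healthier vessels and better renal autoregulation should improve tolerance of surgical stress. An adjusted odds ratio around 0.5–0.8 is a rough guess, with the direction more secure than the size. Keep the plan, and check the size using creatinine-only injury and a model that adds baseline eGFR and omits intraoperative variables.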